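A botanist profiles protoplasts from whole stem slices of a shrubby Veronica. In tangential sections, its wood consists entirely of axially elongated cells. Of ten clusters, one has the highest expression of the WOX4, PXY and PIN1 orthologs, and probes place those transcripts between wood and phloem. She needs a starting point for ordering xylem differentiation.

A marker peak belongs to whichever sampled population expresses the markers most strongly. In debarked poplar, initials are mostly lost and rays share their markers, so the peak may mark an endpoint, making microdissected references necessary. That error requires rays. Entirely axial wood has none, and whole slices retain the cambium. It follows that she can root the trajectory in the marker-rich cluster as usual. Evidence across labs is mixed and may not transfer between species, so she should verify that meristem genes decline and wall genes rise away from that root.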